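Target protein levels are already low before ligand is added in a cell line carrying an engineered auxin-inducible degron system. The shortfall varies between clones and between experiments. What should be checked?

Suspect ligand-independent degradation by TIR1 first, especially with wild-type OsTIR1. Check in this order:

1. Blot parental cells, tagged cells without TIR1, and your clones side by side. Loss only with TIR1 indicates leak, and clones with more TIR1 often leak more. Use inducible TIR1, or OsTIR1(F74G) with about 1 µM 5-Ph-IAA. Auxinole can suppress wild-type leak meanwhile.
2. Compare serum lots and fresh medium, since auxin-like indoles or ligand carryover could explain variation between experiments. Standardize the lot and cell density.
3. If levels are low without TIR1, genotype all alleles and measure mRNA. Normal mRNA suggests a destabilizing tag, so try the other terminus.

If you already use F74G, choose clones with less TIR1 that still deplete well. Freeze them early, because chronic depletion selects for adapted cells.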